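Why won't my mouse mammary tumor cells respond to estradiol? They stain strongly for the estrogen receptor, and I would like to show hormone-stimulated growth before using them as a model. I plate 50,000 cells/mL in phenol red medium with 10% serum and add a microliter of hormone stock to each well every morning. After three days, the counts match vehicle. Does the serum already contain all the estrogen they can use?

Best answer: Probably not, as it contributes only about 7 pM estradiol. In human breast cancer cultures, factors secreted into the medium mask estradiol-stimulated growth, and your morning additions would never clear them. Larger doses or volumes are no substitute for removal. Plate around 10,000 cells/mL, let them settle overnight, then swap the entire medium for fresh medium with 1 nM estradiol. Keep swapping every 24 hours, handling solvent controls identically. This is unproven in mouse cells, so run unchanged wells alongside and compare each schedule's treated-to-vehicle ratio.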